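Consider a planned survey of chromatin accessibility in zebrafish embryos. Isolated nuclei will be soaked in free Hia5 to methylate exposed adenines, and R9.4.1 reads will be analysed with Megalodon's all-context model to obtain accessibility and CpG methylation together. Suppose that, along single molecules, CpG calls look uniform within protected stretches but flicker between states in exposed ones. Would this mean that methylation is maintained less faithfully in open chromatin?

Call the CpGs with nanopolish or nanoHiMe, and check them on known standards, before reading any biology into that pattern. The reasoning starts from how the data arise.

A nanopore measures a current that depends on several neighbouring bases at once. A caller infers CpG methylation from changes in that current. Added 6mA also shifts the current, so the signal around a CpG can change while the cytosine stays the same.

Hia5 puts 6mA where DNA is exposed. Any errors caused by the label would therefore gather in open chromatin, exactly where the supposed flicker lies. Poor maintenance and poor calling predict the same picture.

How much this matters depends on the caller. On amplified DNA labelled with Hia5 in vitro, Megalodon's all-context single-read CpG calls drop to near chance, while nanopolish and nanoHiMe lose little. For zebrafish nuclei at your labelling density, this is a risk to measure. Averages cannot dismiss it, since they can match bisulfite data while individual calls are wrong.

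Separating the two explanations requires holding the CpG state fixed while varying the label, which gives the following procedure.

1. Run nanopolish or nanoHiMe on the embryo reads. Assign log-likelihood ratios ≥ 1.5 to methylated and ≤ −1.5 to unmethylated, with no call between them.
2. Locate exposed regions with nanoHiMe's 6mA calls, which come in 50-bp windows.
3. Treat amplicons with the CpG methyltransferase M.SssI, Hia5, both or neither, aiming for a 6mA density like that of the exposed regions.
4. For Megalodon, nanopolish and any other candidate, calculate accuracy as correct calls divided by all calls made, separately with and without Hia5.
5. Reject a caller that falls behind nanopolish only with 6mA. A similar gap without it reflects a general caller difference.

Measure maintenance with a caller that does about as well with the label as without, and count only flicker beyond its error on the standards.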